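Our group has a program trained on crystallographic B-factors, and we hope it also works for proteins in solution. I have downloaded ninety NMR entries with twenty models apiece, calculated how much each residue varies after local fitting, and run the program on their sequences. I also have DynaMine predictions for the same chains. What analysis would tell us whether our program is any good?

Test whether it beats a rule ranking sequence-predicted coil above strand above helix. Loops are usually the most variable parts, so spotting them is enough to correlate with your profiles, and even established predictors may add nothing further.

For every entry, subtract the rule's Spearman correlation from your program's, using average ranks for ties. Report the median difference with a Wilcoxon signed-rank test, since a higher median alone could be chance. Treat DynaMine likewise. Judge the correlations against roughly 0.7, a practical upper reference you can check by running structure-based simulations.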